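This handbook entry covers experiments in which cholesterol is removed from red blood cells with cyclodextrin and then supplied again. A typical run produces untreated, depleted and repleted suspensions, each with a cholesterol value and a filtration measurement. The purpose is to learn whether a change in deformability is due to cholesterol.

Always verify add-back by live imaging as well as chemistry. Cells can regain their full cholesterol content without recovering rim domains or filterability.

1. Prepare all three conditions from each donor's fresh blood, because cold storage removes domains.
2. Set acceptance ranges from untreated replicates beforehand, since there is no validated threshold.
3. Measure cholesterol in extracts of washed cells to establish removal and replacement without overshoot.
4. Dilute mCherry-D4, a non-lytic cholesterol probe, in medium containing 1 mg/mL albumin. Spin at 20,000 g for 10 minutes to clear aggregates. Avoid filipin, which distorts cells at useful signal levels.
5. Stain live cells in suspension with 0.55 µM probe for 25 minutes at 20 °C. Wash gently to remove free probe.
6. Allow four minutes of attachment to poly-L-lysine coverslips, change the medium, allow four minutes of spreading, and take confocal images immediately. Keep timing and temperature constant, because domains respond to spreading and warmth.
7. Stain a second attached aliquot with 0.75 µM BODIPY-sphingomyelin for 15 minutes. This marks the central domains, which can return on their own.
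8. Count rim and central domains separately on each visible face. This is the decisive step, and brightness cannot replace it, because the probe also binds cells without domains. Confirm positions on unspread cells in uncoated chambers.
9. Confirm that untreated cells have rim domains and depleted cells lose them. Pass the add-back only if content, counts and rim fraction (rim domains over all domains) are within range. Biconcavity, osmotic resistance and improved calcium can all falsely reassure.
10. Record partial recovery as such, since poor filtration then neither excludes cholesterol nor proves damage. Check haemolysis, volume and shape before using these cells to compare amount with organization.

The evidence is sparse, so test each new regimen. Expect fewer domains at 37 °C. Their mechanical role is unproven, and the probe might affect their position.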